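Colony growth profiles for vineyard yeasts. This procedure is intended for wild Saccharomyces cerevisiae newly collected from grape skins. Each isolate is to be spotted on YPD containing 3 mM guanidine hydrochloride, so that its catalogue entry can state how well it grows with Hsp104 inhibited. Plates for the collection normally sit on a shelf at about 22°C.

1. Put these plates in the 30°C incubator. In laboratory S. cerevisiae on rich agar, 3 mM guanidine inhibits even wild-type growth at about 22°C, while barely affecting it at 30°C. Whether wild isolates share this response is unsettled, so do not assume that the dose is harmless on the shelf.

2. Pour one batch of YPD, half without drug and half with 3 mM from an aqueous stock. Isolates differ in vigor, so each needs its own untreated baseline.

3. Spot matching serial dilutions on both plates, including a laboratory wild type, and incubate them together. The laboratory strain provides a reference whose tolerance at 30°C is established.

4. Read that reference first. Expect nearly equal growth on the two plates, and check the stock and strain if it is clearly inhibited.

5. Compare each isolate with its own untreated spots. Because a claim of Hsp104 dependence takes a deletion or dominant-negative allele, enter the result in the catalogue as "relative growth on 3 mM guanidine, YPD, 30°C."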